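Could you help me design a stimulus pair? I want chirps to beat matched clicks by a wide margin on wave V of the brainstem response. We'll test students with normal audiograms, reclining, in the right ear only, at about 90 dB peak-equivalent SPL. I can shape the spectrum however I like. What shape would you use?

Your chirp will spread out in time components that are strong enough to act on the same tissue. Whenever two drives share a target, separating them risks weakening its combined response.

Your shared target is the cochlear base, which responds to intense bass as well as treble. If you count only the improved alignment between regions, you'll favour extra bass and overestimate your margin.

At this level a chirp also reduces basal responses, probably by putting those two drives out of step. As provisional figures, expect a loss of about 5% with white spectra, and up to a third with pink. The apex gains around 40% either way, so pink leaves less benefit even in wave V. Use a flat spectrum, give click and chirp equal energy, and compensate a delay of 4.54 × f^(−0.436) ms, with f in kHz.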